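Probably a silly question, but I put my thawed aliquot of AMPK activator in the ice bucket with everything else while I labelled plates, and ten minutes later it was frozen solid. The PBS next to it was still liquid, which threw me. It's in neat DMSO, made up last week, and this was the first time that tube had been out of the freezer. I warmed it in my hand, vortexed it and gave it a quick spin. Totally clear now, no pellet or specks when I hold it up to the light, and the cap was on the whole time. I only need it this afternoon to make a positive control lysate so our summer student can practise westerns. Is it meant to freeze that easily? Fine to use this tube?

Yes, it's meant to freeze that easily, and the tube is fine to use. Neat DMSO freezes at about 18.5 °C, so it sets quickly on ice, whereas PBS stays liquid until slightly below 0 °C. Warming, vortexing and spinning was the right thing to do. A clear solution suggests everything has redissolved, and one extra freeze in a capped tube is no concern for your positive control.

Keep it in a rack at room temperature this afternoon, with the lid closed because DMSO absorbs water. When you treat the cells, add it to warm medium and mix straight away so the compound doesn't precipitate as it dilutes.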